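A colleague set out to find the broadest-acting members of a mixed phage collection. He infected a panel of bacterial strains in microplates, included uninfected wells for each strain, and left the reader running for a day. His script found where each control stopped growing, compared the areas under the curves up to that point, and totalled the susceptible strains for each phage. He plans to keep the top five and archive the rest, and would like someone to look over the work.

An infected culture can follow its control all the way into stationary phase and only then lyse. Until that moment the two curves enclose the same area, so this script would label the phage inactive. Some of the phages headed for the archive could therefore be among the broadest.

The essential correction is to integrate every pair from infection to 24 hours. Regrowth is little reason to resist this, since a fast phage that holds growth back for many hours still removes enough area to register. The full procedure is as follows.

1. Start with 200 µL of exponential culture at OD600 0.1, add about 0.1 phage per cell, and read at 15-minute intervals for 24 hours. His existing files may already serve.

2. Compute R = AUC(infected)/AUC(same-strain control), where AUC is the area under the curve over 0–24 hours.

3. Score R below 0.8 as susceptible, after confirming that this provisional cutoff is beyond the spread of the controls.

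4. Record speed on its own, as the earliest time at which the cumulative ratio is below 0.8.

5. Compare the new calls with the old ones. Plot the pairs that switch, to tell delayed lysis from early killing followed by regrowth. Pilot a longer run if infected wells are still falling relative to controls at the end.

6. Select phages with complementary coverage, slow ones included, and sequence them promptly to remove temperate candidates.

7. Plate dilutions, ideally of purified phage, because lysates can contain other inhibitors. Jumbo plaques may be invisible in 0.5% top agar, so try 0.3% before dismissing a hit. Liquid screens, for their part, can miss siphoviruses and turbid-plaque formers.

The evidence for late lysis is narrow, resting on related Pseudomonas aeruginosa jumbo phages, and 24 hours is a practical choice that slower hosts may outlast. Step 5 will show how much it matters in his collection.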